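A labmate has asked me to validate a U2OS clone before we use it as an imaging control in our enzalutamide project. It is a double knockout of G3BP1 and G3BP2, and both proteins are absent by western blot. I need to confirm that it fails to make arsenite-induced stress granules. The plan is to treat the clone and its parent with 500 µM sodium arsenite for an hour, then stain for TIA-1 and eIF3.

Could this dose hide the phenotype? That happens with a supporting factor such as the androgen receptor, whose knockdown only delays assembly and must be examined early, with enzalutamide and about 20 µM arsenite. This clone, however, lacks both G3BP proteins, the essential nucleators of arsenite-induced granules. Strong arsenite stress cannot bypass them, so the conventional dose is a suitable test. I will use 500 µM for an hour as planned, include untreated wells, and score both markers. The parent should fill with granules, while the knockout should have essentially none.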